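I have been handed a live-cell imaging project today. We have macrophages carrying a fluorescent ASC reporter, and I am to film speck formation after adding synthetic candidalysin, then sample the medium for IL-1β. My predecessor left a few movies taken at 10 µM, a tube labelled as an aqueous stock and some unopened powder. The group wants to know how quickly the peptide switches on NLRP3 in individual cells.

Filming won't protect me from a bad stock. Water leaves this peptide mostly as microparticles, so I could underestimate its activity and end up timing NLRP3 activation caused by particle uptake. I'll dissolve the powder straight into neat DMSO at 1 mM and try 0.1, 0.3 and 1 µM, with matched 1% DMSO controls. Before filming, I'll inspect the dilutions at 200×. Results vary among labs, so I'll image both preparations with and without MCC950. If only the particulate one gives MCC950-sensitive specks and IL-1β, I'll suspect an artefact.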